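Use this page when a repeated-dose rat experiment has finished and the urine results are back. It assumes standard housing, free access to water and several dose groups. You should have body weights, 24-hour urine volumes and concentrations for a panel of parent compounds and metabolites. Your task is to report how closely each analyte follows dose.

1. Begin with concentration. Converting to amount can weaken most of a panel, probably because little dilution remains and incomplete collection adds error. Even polar metabolites may slip or gain only several hundredths in R². These sizes are provisional, so run the checks below.

2. Plot volume against dose, because any trend will enter the converted signal.

3. Multiply concentration by volume for comparison. Also try amount per kilogram when dosing is by weight and weights vary.

4. Remove group means from the logs of detected concentrations and volumes, then regress concentration residuals on volume residuals. Only below a slope of −0.5 does conversion remove more log-scale scatter than it adds.

5. Compare dose fits in the same rats, bootstrapping within groups. Switch only for a convincing R² increase, since small differences arise by chance.

6. Review rank correlation and adjacent-group separation before blaming dilution. Poor fits can reflect a plateau, or variable absorption, metabolism and recovery.

7. Always use amounts for mass balance, which requires totals. Assess spot samples and treatments affecting the kidney separately, because dilution may matter more there.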